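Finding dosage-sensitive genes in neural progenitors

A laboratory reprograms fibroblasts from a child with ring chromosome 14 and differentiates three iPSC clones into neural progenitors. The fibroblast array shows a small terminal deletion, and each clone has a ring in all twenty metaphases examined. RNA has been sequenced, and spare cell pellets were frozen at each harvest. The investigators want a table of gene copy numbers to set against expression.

Most people would begin by copying the child's deletion coordinates into the table for all three clones. That can be wrong across much of the chromosome. Exchanges between sister chromatids create interlocked or dicentric rings, which can break and close again with different contents. Banding shows that a ring is present but says little about what remains in it. Stable fibroblasts give no assurance about the iPSCs, so copy number has to be measured in each culture that supplied RNA.

1. Extract DNA from the pellet frozen with each RNA sample. This pairing matters most, because another passage or a sister clone may carry a different ring. Start future differentiations from early passages, although even these can be altered.
2. Run a copy-number array with SNP probes, and compare each profile with the fibroblast profile.
3. Convert each segment's log2 ratio L to mean copy number, C = 2 × 2^L. Use regions of known copy number to calibrate noise and signal compression. For a simple one-copy loss, the affected cell fraction is about f = 2 − C. A corrected L of −0.32 thus means 1.6 copies, or a loss in roughly 40% of cells.
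4. Enter one or two copies only where the segment fits that value within noise. Keep intermediate values continuous or exclude them, and list gains separately.
5. Examine heterozygosity. Two copies with homozygosity along all of chromosome 14 indicate that the ring was lost and the normal homologue duplicated, restoring even the original deletion. Inspect the other chromosomes too, especially for trisomy 12 or 17.
6. Review the metaphase counts. Marker chromosomes suggest fragmentation, but their absence does not exclude it. Where the methods conflict, follow the matched array, which samples the whole culture as the RNA does.

Some rings persist for many passages, and the child's breakpoints can be used wherever the matched DNA confirms them.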